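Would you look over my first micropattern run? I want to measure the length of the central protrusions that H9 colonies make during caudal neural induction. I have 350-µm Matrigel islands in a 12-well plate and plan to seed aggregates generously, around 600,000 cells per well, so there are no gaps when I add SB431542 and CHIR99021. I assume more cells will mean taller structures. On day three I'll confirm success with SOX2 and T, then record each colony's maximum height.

Seed fewer cells, because you need those gaps. More cells do tend to lengthen protrusions, but only below confluence. Once islands are full at induction, most become domes. These usually still have a SOX2 center and T edge, so you could approve the run and end up reporting dome heights as protrusion lengths.

Use about 250,000 cells per well. Feed with mTeSR1 the following morning and induce that afternoon, while some Matrigel is still uncovered. Half coverage or more is a practical guide, though it is not a known threshold. Give 10 µM SB431542 and 3 µM CHIR99021 in neural induction medium for three days, replacing it daily.

Before measuring anything, classify each colony in confocal side views, regardless of its staining. A protrusion stands up locally from a flat base, while a dome takes up the colony's full width. You should get protrusions in more than nine colonies out of ten, including both bell and ring forms. Report that fraction, and measure length only in the colonies that protrude.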